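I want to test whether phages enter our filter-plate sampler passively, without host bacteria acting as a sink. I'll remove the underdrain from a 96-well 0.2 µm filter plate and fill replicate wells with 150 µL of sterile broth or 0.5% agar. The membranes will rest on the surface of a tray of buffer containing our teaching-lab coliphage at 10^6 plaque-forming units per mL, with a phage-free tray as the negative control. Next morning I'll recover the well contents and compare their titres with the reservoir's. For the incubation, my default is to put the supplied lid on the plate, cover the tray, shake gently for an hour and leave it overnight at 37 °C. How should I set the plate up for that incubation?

Phage in a well demonstrates passive entry only if the set-up has not pumped it there, so the starting point is what diffusion alone could deliver. With a diffusion coefficient of roughly 5 × 10⁻¹² m²/s, a phage travels a little under a millimetre overnight. A 150 µL fill is about 5 mm deep, so an unmixed well might reach around a tenth of the reservoir titre, and less if the membrane or agar hinders entry. Just 15 µL of inward flow could deliver as much.

Host growth cannot contribute in sterile wells, and gentle shaking should not splash liquid over the walls of a lidded plate. Evaporation is harder to dismiss. The supplied lid leaves an air gap, and covering the tray does not ensure saturated air above the wells at 37 °C. Water lost from agar can be replaced through the wet membrane, drawing phage in like a wick. The well could look just as full next morning, and the phage-free tray would reveal nothing, because the same flow there carries no phage.

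Broth has a different problem. With the membrane at the reservoir surface, the liquid stands about 5 mm above the outside level, giving roughly 50 Pa of pressure. Once both membrane faces are wet, no meniscus holds it back, so broth can drain while air enters under the lid. Agar cannot drain in that way. An apparent difference between the two media could therefore reflect opposite flows, and extra humidity alone would not stop the drainage.

An airtight seal over each well addresses both. The small headspace saturates after far less than a microlitre evaporates, and slight drainage lowers its pressure enough to support the column. Sealing does introduce one risk, because warming about 200 µL of trapped, moist air from room temperature to 37 °C could expel 15 to 20 µL. Sealing at the incubation temperature largely avoids this.

The filled plate and trays should therefore be brought to 37 °C separately, and every well then closed with impermeable adhesive film in place of the loose lid, before the membranes touch the buffer. The covered tray, gentle shaking and overnight incubation can follow as planned.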